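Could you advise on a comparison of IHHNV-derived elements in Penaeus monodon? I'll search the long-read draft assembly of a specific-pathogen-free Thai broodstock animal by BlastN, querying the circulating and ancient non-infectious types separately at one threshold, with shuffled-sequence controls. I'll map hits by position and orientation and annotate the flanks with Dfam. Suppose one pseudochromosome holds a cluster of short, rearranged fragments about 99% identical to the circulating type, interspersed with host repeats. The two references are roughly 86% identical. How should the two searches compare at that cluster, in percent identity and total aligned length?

Let's draw a triangle with the cluster and the two references at its corners. The cluster sits about 1% from the circulating type, which sits about 14% from the ancient type. Over the same positions, the cluster must therefore be roughly 13 to 15% from the ancient type, although individual short fragments will scatter with local conservation.

Could we be looking at contaminating virus assembled into the chromosome? That would require false joins at many virus–host boundaries, in long-read data from a specific-pathogen-free animal. Free virus would more likely yield a separate, near-complete genome or concatemer than scrambled pieces among host repeats. We can confirm the junctions with spanning reads, but contamination is unlikely and would not alter how the two queries align anyway.

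Next we ask whether the search loses the weaker matches. At 86% identity, an 11-base seed readily finds fragments of a hundred bases or more, while pieces of a few dozen bases may miss the threshold. Megablast's 28-base seed would lose considerably more, so we should explicitly select the blastn task.

We should therefore see both searches hit the same cluster, with largely matching positions and orientations. The circulating query should give about 99% identity and the ancient query about 86%, with a similar or modestly smaller total aligned length because of trimmed ends and missed short pieces. We should merge overlapping hits and compare only regions present in both references. The two hit sets would represent the same elements, derived from the circulating lineage, and not two separate sets of insertions.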